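**Handout: planning from a reference**

A chamber at 38.5 °C holds C57BL/6J mice at a fever-like 39.5 °C. C58/J mice overheat in it, and need a setting about five degrees lower, possibly because their restlessness generates heat. The familiar setting has one strain's heat balance built into it.

A sequencing budget can hide a similar assumption. Culture-adapted avian reovirus gives a generous proportion of viral reads, perhaps because it grows to higher titre. Allot reads to field isolates on that basis, and their genomes may come back with gaps.

The biology differs, but each plan expects a newcomer to behave like the reference.

**Exercise.**

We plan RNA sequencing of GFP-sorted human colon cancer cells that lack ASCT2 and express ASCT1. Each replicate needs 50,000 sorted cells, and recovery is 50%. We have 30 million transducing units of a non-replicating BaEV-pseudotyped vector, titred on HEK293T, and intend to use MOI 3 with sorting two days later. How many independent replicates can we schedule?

**Solution.** On paper, the stock treats ten million cells and supports dozens of replicates. But HEK293T is our reference strain, and ASCT2-mediated entry is the trait built into its number. Our targets lack that route, so the count is probably too optimistic, and we could exhaust the stock on samples too small to sequence.

In HEK293T cells left with only human ASCT1, BaEV vectors transduce about 0.05–0.3% at MOI 3, versus over 75% with ASCT2, even though fusion remains strong. If these colon cells behave similarly, the entire stock would transduce just 5,000–30,000 of them. Even with some division before sorting, that is about one replicate at best.

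This needs checking in the new line. Pilot several doses beside ordinary HEK293T and a receptor-free control, aiming to count 100 positives. Divide 50,000 by half the background-subtracted positive fraction to obtain the cells to sort per replicate. Schedule only what that figure allows, or remake the vector with VSV-G.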